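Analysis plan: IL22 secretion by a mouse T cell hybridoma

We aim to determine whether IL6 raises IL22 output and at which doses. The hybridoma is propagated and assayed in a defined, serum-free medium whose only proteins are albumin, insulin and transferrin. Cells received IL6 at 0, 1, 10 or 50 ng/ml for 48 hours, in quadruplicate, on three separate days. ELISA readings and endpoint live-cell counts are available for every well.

The primary analysis will compare each IL6 dose with vehicle.

That comparison needs more care when lymphocytes are maintained with IL7. IL7 may induce almost no IL22 itself while strengthening the response to IL6, so its contribution survives baseline subtraction. Such cultures need to be washed and stimulated both with and without IL7. This hybridoma, however, receives no IL7 during either propagation or the assay. Its medium also lacks TNFα and IL1β, which can enhance the IL6 response too. The existing wells are therefore sufficient, and we will proceed as follows.

1. We will convert absorbances to concentrations using each plate's standard curve. Samples above its range will be diluted and measured again, and those below the quantification limit will be flagged.
2. We will average the four wells for each dose within each day. The day will be the unit of replication.
3. For each day and dose, we will calculate the IL6 effect as mean IL22 with IL6 minus mean IL22 with vehicle. If vehicle readings are unquantifiable, we will bound the effect by setting them first to zero and then to the quantification limit.
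4. We will divide each well's total IL22 by its live-cell count and repeat the subtraction, to check whether any increase simply reflects more cells.
5. We will plot the three daily effects against dose, together with their mean and its 95% confidence interval.

A consistent increase that persists per live cell will be reported as induction of IL22 by IL6 in this hybridoma at 48 hours.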